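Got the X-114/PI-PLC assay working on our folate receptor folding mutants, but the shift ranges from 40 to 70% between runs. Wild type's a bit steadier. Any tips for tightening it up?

My best bet is that the mutants vary in how much protein is still in the ER, where immature or aggregated forms may extract and shift differently. That would explain why wild type is steadier. Keep DNA amount, confluence and harvest time fixed, or use stable lines with modest expression. Run Endo H on each input, and score the resistant, mature band separately if it resolves.

Aggregates may also bury the anchor, so check the first aqueous phase. If the mutants linger there without enzyme, try denaturing lysate in 3 M guanidine hydrochloride, diluting to 0.5 M and partitioning. That much guanidine can still block PI-PLC, so dilute the recovered detergent phase twelvefold before digesting. Compare with native lysate, since this may not improve quantification.

Next, make sure digestion reaches a plateau. On one lysate, compare your usual conditions with three times the enzyme and with double the time. More enzyme raising the shift means it was limiting, so adopt that dose and freeze single-use aliquots. Keep protein and detergent concentrations constant, and avoid unnecessarily long incubations, which can aggregate folding mutants.

Phase carryover is the other likely contributor. Prewash the detergent phase twice before digestion, separate in a 37°C bath, spin at room temperature and handle only a few tubes at once. Calculate loss from the detergent phase relative to mock from unsaturated blots. Check both phases against the input, but cleaved protein can bind PVDF poorly and leave a shortfall.

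To locate the noise quickly, process one lysate in triplicate. Tight replicates point to the cultures or day-to-day reagents, while scattered ones point to handling. Include wild type in every run, and if surface receptor is your real interest, use PI-PLC on intact cells with flow cytometry.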